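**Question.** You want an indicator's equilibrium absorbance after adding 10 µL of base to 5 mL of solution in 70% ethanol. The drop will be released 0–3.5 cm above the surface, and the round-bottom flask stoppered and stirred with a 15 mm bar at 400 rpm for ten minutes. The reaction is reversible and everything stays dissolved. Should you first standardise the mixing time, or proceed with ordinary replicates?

**Model answer.** Evaporation is the obvious concern, but the stopper deals with it.

The variable fall also attracts attention, because how a feed enters affects how soon it spreads, probably through how deeply it penetrates. At this speed, a few centimetres can shorten mixing about fivefold, rivalling a doubling of the stirring rate, and that may well happen here.

To affect the result, though, mixing must either overlap with the reading or leave a lasting trace, such as a precipitate. Even a surface drop mixes in well under a minute, and a reversible equilibrium depends on the final composition, whatever the route. Proceed with ordinary replicates, and read the absorbance at ten minutes.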